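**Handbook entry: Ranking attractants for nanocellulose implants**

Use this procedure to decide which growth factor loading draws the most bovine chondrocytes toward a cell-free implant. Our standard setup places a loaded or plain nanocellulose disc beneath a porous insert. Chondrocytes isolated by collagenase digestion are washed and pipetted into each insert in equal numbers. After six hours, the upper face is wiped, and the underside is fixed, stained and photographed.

1. Use the counts directly. Surface erosion needs scoring when cartilage explants spend weeks in culture and may shed cells onto implants. (Labs report this inconsistently, so check your sections if you use explants.) These inserts contain no tissue to erode.
2. Count preset fields blind, to avoid selection bias.
3. Average the fields within each insert, because they are not independent.
4. Rank loadings against plain discs from the same donor's run, because donors vary. Every insert began with equally many free cells, so higher counts indicate more migration.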